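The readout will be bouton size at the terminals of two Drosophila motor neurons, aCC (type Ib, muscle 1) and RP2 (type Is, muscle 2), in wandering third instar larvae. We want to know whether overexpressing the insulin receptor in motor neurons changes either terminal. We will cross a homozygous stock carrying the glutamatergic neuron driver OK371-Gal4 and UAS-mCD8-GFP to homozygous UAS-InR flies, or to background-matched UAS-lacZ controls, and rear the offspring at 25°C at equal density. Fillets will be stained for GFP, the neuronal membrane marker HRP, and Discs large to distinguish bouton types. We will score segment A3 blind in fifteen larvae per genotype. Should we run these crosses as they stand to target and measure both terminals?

The design requires Gal4 activity in both neurons during larval terminal growth, and reliable identification of each terminal afterwards.

Some drivers chosen for aCC and RP2 rely on embryonic patterning enhancers, whose activity can fade or become patchy in larvae. OK371 instead follows the vesicular glutamate transporter gene, which both type Ib and type Is motor neurons need for transmission throughout larval life. Expression is therefore expected in both cells from late embryogenesis to the wandering stage, and GFP will show driver activity at each scored terminal.

That breadth raises the question of identity, because neighbouring terminals will also be labelled. Muscle 1 receives its Ib input from aCC, while the Is input to the dorsal muscles, including muscle 2, comes from RP2. Muscle position and bouton type thus identify each neuron without a cell-specific marker. The separate Ib terminal on muscle 2 must be excluded, and size would be a circular criterion when size is the readout. However, Discs large provides a separate one, since it surrounds Ib boutons much more heavily than Is boutons. Even if the receptor shifted staining somewhat, the two arbors could be compared on the same muscle and traced with HRP.

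Broad expression also means that an effect could arise partly through other glutamatergic neurons. This would limit a claim of cell autonomy, but the stated question concerns overexpression in motor neurons generally, for which this driver is appropriate.

The crosses could mislead if the genotypes differed in Gal4 availability. Here the parents are homozygous, and the two groups each carry the driver, the GFP reporter and one further UAS transgene, so competition for Gal4 is matched. HRP also outlines boutons independently of reporter brightness. Equal density, a common temperature and matched backgrounds address the main outside influences on growth, while blind scoring of A3 controls segment differences and observer bias. Fifteen larvae per genotype is a reasonable sample for a moderate change, although a subtle one could be missed.

None of these risks undermines the targeting or measurement of either terminal. The crosses should be run as they stand.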